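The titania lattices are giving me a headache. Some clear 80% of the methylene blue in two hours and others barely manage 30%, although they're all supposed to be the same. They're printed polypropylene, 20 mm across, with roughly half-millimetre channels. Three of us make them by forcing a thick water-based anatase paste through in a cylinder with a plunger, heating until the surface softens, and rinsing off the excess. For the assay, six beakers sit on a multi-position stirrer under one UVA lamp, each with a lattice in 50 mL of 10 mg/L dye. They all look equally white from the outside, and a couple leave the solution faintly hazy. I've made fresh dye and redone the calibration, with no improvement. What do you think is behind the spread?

My best bet is uneven amounts of exposed, firmly attached titania, which whiteness won't reveal.

1. Coating probably varies by maker, so time everyone's plunger stroke. If water can escape the cylinder, slow pressing may stiffen the paste before it fills the channels. Overheating also buries particles. Compare mass gains and cut open good and poor lattices. Try 100 to 200 mm/min with fixed force and heating, and standardise on a speed where mass gain levels off. If channels still block, thin the slurry and blow them clear.
2. The haze suggests shed titania, which can inflate activity and distort absorbance. Rinse until clear and centrifuge samples before reading.
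3. UVA intensity may differ between positions. Map it and use only matched spots.

Start by rerunning the best and worst lattices, well rinsed, with positions swapped and 30 minutes of dark equilibration. If performance follows position, it's lighting or stirring. If it follows the lattice, it's coating, and if the best drops wherever it sits, suspect shedding.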